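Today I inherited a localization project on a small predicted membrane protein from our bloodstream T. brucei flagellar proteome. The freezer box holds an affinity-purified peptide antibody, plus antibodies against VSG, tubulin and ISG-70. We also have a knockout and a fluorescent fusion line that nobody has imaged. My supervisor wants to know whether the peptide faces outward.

If it does face outward, a protein this small may be overtopped by VSG. That makes fixation temperature my biggest decision. Fixing at 37°C sounds faithful to the living cell, yet it seems to stitch the coat closed over shorter neighbours. Detergent leaves those stitches intact, so I could get nothing from a perfectly good antibody. Room temperature is a doubtful compromise. I need the cells already cold when the fixative arrives.

1. I will set the centrifuge to 4°C and put both 6% paraformaldehyde and buffer on ice. The buffer is PBS, pH 7.5, with 40 mM sucrose and 10 mM glucose, since starved cells can shed VSG.
2. I will immediately dilute the warm culture with five volumes of that buffer, pellet it, and wash away serum in the cold.
3. I will resuspend gently, add an equal volume of fixative to reach 3%, and keep the tube at 0°C for 10 minutes.
4. After two cold washes, I will settle the cells on poly-lysine, block for an hour in 5% BSA with 0.1 M methylamine, and stain at room temperature.
5. I will fix a second aliquot at 37°C, stain both sets with and without 0.1% Triton, and keep the microscope settings constant.

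Signal in all four samples would suggest an exposed epitope, like VSG. A requirement for Triton at either temperature would point inside, like tubulin. Signal only after cold fixation, with no detergent needed, would suggest an external epitope under the coat, like ISG-70. Of those three controls, only ISG-70 can warn me about masking.

The knockout will test specificity, and the fusion will show whether cooling shifts the protein. The masking evidence is qualitative and its mechanism inferred, so I want non-penetrating labelling before calling the peptide external. Even then, I cannot assume antibodies reach it on chilled live cells.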